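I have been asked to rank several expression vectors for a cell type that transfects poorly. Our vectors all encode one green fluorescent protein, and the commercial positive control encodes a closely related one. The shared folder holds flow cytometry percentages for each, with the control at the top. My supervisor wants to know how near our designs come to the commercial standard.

The usual move would be to divide each percentage by the control's, but that credits the control's backbone with whatever its fluorescent protein contributes. Cells count only when they outshine autofluorescence, so a dimmer reporter looks like poorer transfection. Being related doesn't make two GFPs interchangeable. Putting TurboGFP in place of pmaxGFP's reporter can cost both brightness and positives.

My first job is therefore to clone our reporter, with its translation start context, into the control backbone. That becomes my benchmark. I also need to match reporter position, since a gene behind an IRES is expressed severalfold less.

I'll transfect our vectors, the new benchmark and the original control at equal molarity in the target cells, with a nonfluorescent plasmid for gating. After repeating on different days, I'll take same-day ratios of percentage and intensity. Each design divided by the benchmark gives my ranking. The benchmark divided by the original control gives the reporter's effect.

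The evidence is too thin to supply a standard correction, so I can't rescue the old percentages by arithmetic.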